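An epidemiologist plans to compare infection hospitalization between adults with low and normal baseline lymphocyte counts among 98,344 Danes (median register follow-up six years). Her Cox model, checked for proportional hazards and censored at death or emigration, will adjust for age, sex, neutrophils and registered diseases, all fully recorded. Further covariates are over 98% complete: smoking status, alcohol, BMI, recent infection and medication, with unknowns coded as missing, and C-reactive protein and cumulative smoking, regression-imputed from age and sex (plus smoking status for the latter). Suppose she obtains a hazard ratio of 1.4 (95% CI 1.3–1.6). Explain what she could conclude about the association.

The handling of missing covariates deserves a quick calculation. A missing category mixes people with different true values, and regression imputation gives people a typical CRP or smoking history when theirs may be extreme. If those with low counts are sicker, these errors need not cancel between groups, so some confounding survives among the incomplete records.

However, each affected covariate is over 98% complete, and age, sex, neutrophils and registered diseases are fully recorded. Suppose, roughly and pessimistically, that 5% of the low-count group and 2% of the comparison group had missing values concealing a doubled hazard. The resulting bias would be about 1.05/1.02, or 3%, moving 1.4 to about 1.36. To explain the whole association, such hidden risk would have to affect around 40% of the low-count group, and nothing suggests that concentration of missingness. Single imputation also understates uncertainty, but negligibly at this level. She can expect multiple imputation to give much the same result.

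The groups could also differ in undiagnosed illness or frailty, which can lower lymphocytes and increase admissions. Adjustment for diseases, medication, CRP and recent infection reduces this concern. A remaining factor that doubled the hazard would need a prevalence of roughly 55% versus 10% to account for everything. That is unlikely, although a partial contribution is plausible and limits causal claims.

She can conclude that adults with a low baseline lymphocyte count had about a 40% higher rate of infection hospitalization, among those still alive and under follow-up, than adults with normal counts and similar measured characteristics. The data are compatible with an increase of about 30% to 60%, and the missing-data methods are very unlikely to alter that reading. This supports a low count as an independent risk marker in this population, without establishing that it causes the infections or that raising it would prevent them.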